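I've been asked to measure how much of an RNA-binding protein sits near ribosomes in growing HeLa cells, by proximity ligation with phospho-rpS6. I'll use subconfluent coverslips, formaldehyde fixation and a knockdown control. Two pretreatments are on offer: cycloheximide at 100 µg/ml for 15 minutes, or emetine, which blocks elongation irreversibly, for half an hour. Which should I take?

Irreversibility sounds attractive, but either option intervenes in a living system just before I record it. Living things don't merely hold still when handled. They respond, and the response can spread well beyond the thing touched. In isolated chick retina, a cut corner can start a wave, probably through minor injury, that weakens light responses throughout the tissue.

For me, the local act is stopping elongation, and the wider response would be a change in the cell's translation as a whole. The retina can't tell me which drug does that. What is known, from only one protein, is that emetine can reduce the ligation signal while inducing eIF2α phosphorylation, the mark of initiation arrest. An hour of cycloheximide at 200 µg/ml does likewise. The altered state probably explains the loss, though the phosphorylation itself isn't a proven cause. I could end up calling a real association weak.

Locked ribosomes needn't keep their regulators, so I'll take the mild cycloheximide, at 37 °C, and fix promptly at 15 minutes. I'll include vehicle-only coverslips and blot sister cultures for phosphorylated and total eIF2α. After background subtraction, treated dots divided by vehicle dots should be near one, with phosphorylation unchanged. Otherwise I'll cut back the exposure or drop the drug.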